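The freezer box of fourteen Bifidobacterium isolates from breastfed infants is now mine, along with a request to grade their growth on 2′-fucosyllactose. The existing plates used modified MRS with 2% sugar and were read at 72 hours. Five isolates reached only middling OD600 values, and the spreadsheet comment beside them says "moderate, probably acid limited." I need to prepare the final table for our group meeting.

I can't sign off on "moderate" yet. More 2′FL can mean less biomass, and 2% may miss nearly half of a strain's best yield. How widely that happens is unknown, so I'll test these isolates at 0.2, 0.4, 0.6, 0.8, 1, 1.5 and 2%, in biological triplicate for 72 hours with everything else fixed. I'll grade on independently confirmed peaks and report the shortfall, 1 − (OD at 2% / peak OD), using blank-corrected values. The acid comment must wait too, because a simple acid ceiling would flatten the curve without bending it downward.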